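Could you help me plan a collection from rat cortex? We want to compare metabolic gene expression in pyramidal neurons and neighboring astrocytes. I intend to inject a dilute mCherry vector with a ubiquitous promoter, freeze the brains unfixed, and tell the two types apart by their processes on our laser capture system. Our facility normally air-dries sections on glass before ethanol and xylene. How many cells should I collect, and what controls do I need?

Change the vector before you inject. Free mCherry disappears within seconds to minutes under that preparation, apparently escaping through membranes damaged by freezing. Farnesylated GFP is no rescue, and a nuclear label would hide the processes you need.

1. Order eNpHR3.0-YFP or ChR2-YFP under a promoter active in both cell types. Fluorophores fused to these multipass proteins remain visible after drying and dehydration. Inspect the map, because a 2A or IRES between the partners leaves the fluorophore soluble. Both anchors move ions, so consider whether they could alter your metabolic transcripts.

2. Take a pilot rat through the whole unfixed workflow. Retention has only qualitative support, from mouse dentate gyrus and cultured cells, so you must see for yourself whether rat cortical neurons and astrocytes are recognizable. Fixed sections cannot answer this, because even unsuitable reporters look good in them.

3. Adjust the dose until around one cell in ten is labeled. Dense labeling merges the processes.

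4. Section at 10–12 µm and allow five minutes of air-drying. Immediately before collecting, immerse slides in 75%, 95% and 100% ethanol for 30 seconds per bath, then in xylene for one minute.

5. Classify cells at about 40× and lift their somata before the signal bleaches. Get each batch into lysis buffer within about an hour.

6. Pool 100–300 somata per sample on one column. Budget roughly 2–3 pg of RNA per soma, although your cell types may differ, and use low-input amplification before qPCR.

7. Collect unlabeled neighbors as a control. Reporter mRNA can be around tenfold enriched in labeled cells, but overlap prevents complete purity. Check neuronal and astrocyte markers, and measure RNA integrity on a separate pool of several thousand cells.

If a later project needs only somata, soluble tdTomato or EGFP is worth piloting first, with tissue embedded fresh and sections held frozen until rapid dehydration.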